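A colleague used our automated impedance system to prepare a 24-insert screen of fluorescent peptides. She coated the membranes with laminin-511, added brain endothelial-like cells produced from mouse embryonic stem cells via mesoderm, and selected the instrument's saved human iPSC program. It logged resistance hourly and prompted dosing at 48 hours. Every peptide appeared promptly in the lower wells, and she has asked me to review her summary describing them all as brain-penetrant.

The summary is premature, because the peptides probably slipped through an unfinished barrier. Whatever instrument monitors them, these mouse cells need approximately a week to tighten. She should start again on collagen IV/fibronectin, where resistance can be about twice that on laminin-511, and extend the program with daily changes of medium containing retinoic acid. Dosing should follow the flattening of the trace, expected around days 5–10, with a similarly sized non-transported control included. That window has limited support beyond one line, so her recording should confirm it.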